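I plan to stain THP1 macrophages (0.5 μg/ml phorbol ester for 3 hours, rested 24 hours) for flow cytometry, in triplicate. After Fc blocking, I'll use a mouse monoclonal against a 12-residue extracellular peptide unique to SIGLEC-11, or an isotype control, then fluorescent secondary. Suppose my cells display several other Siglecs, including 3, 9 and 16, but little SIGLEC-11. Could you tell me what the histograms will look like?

Your cells receive a strong phorbol pulse, attach, and spend a day becoming more macrophage-like, with greater autofluorescence and with Fc receptors that can capture antibody. They are then lifted and held through two staining steps. Harsh detachment could strip epitopes, and warm incubations could allow internalisation, but gentle lifting and cold staining limit both, and neither would create a positive population. Fc binding should be small after blocking and broadly shared with the isotype control.

Once the antibody arrives, it encounters much more of the other Siglecs than of its target. SIGLEC-16 deserves a thought because its outer domains are nearly identical to those of SIGLEC-11. To produce a substantial shift, however, it would need to present essentially the same epitope. You specify a peptide unique to SIGLEC-11, so that similarity elsewhere is not a good reason to expect binding. Siglecs 3 and 9 are more distant still.

Expect a single peak that largely overlaps the isotype histogram, perhaps shifted slightly to the right by the little SIGLEC-11 present, with no distinct bright population among live single cells. Both peaks may sit somewhat above unstained cells because of background from the secondary antibody.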